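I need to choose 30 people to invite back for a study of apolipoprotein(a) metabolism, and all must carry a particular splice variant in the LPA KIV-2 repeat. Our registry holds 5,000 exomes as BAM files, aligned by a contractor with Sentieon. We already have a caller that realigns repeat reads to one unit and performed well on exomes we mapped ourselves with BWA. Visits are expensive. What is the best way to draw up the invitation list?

Remap the exomes with your validated BWA pipeline before selecting anyone. Obtain raw reads, or group each complete BAM by name and convert it to paired FASTQ. Align everything to the whole genome with your validated version, options and reference, then extract and call.

Although Sentieon reimplements BWA-MEM, the contractor's pipeline may divide reads differently between KIV-2 and its neighbors. Realigning to one unit cannot repair that, so you could invite noncarriers and overlook carriers. Use the existing alignments only if a subset processed both ways, including likely carriers, gives matching calls.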